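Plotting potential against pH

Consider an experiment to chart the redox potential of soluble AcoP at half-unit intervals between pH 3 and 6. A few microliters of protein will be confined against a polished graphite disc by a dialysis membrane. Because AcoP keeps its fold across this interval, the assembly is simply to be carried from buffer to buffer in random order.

Randomizing buffers on one film assumes that every exposure is harmless, but AcoP largely loses its graphite wave at pH 3.5 or lower despite its stability in solution. Limited, casual observation suggests that the loss persists at pH 4.8. Therefore, stabilize the wave at 4.8 and put the strongest acid last. After each step, return and rescan over time, comparing against a film handled identically at 4.8. Reuse requires matching signals. Failing that, lower the pH in small increments with fresh films, and end the plot where stable waves end.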